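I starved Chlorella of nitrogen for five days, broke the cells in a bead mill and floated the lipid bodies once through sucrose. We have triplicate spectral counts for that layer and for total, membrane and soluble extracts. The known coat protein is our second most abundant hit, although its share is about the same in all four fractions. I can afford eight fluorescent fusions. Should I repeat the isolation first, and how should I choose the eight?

Keep the preparation if staining shows intact droplets. A real coat protein can be abundant yet unenriched in a crude float, possibly because contaminants dilute it while droplets linger in the controls. Its ratio should therefore set no cutoff.

Divide counts by protein length, normalize each sample to sum to one, and average replicates. After removing obvious contaminants, take your eight from the most abundant reproducible hits, including a few unenriched ones. Let neither starvation induction nor predicted hydrophobic anchors override that order. Evidence for this ranking is limited, so check every fusion against a neutral lipid stain.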